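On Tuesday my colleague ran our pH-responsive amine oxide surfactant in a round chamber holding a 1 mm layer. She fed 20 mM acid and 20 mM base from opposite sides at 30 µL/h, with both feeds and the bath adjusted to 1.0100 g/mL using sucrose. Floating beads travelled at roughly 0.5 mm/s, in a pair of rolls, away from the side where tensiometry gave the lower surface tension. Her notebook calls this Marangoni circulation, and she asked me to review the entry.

Most people would first compare the flow direction with the tension gradient, and that is a sound reading here. It becomes unreliable when concentrated feeds differ in density from each other or the bath, because they may then produce rolls without any surfactant. Her three liquids share one density, and reagents this dilute release very little heat. Pumping supplies only about a micrometre per second. The beads move hundreds of times faster, toward higher tension as expected. I would approve the entry as written and continue with her planned measurements.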